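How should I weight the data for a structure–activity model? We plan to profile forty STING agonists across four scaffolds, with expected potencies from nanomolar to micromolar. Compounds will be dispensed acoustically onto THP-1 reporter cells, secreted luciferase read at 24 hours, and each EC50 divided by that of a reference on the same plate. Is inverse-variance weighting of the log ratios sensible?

Best answer: Before choosing weights, notice that four different families will all be scored after the same duration. Equal time needn't mean equal progress, so the duration becomes part of the score. People who compare stem-cell-derived lung cells with donor cells run into this. The derived cells grow faster, and matching days in culture gives them time to drift, making them look less authentic.

In your assay, a late reading favours slow agonists over fast ones. If speed varies by scaffold, the model could learn that preference as though it were stronger binding, and steer you away from a useful fast series. Weighting won't remove a systematic effect, and the reference only cancels shifts that match its own.

Relative potency can change enormously with readout time: one EC50 may halve between 8 and 24 hours while another drops a hundredfold. Start with the reference and several members of each scaffold, running full curves at both times with two extra logs of dilution. Compare their log shifts across independent experiments, and track early STING phosphorylation at each one's EC80, noting which time defined it. If the shifts differ, measure all forty at both times, since a few members can't supply a correction for their class. Then weight and fit each time separately, and state the hour that each model predicts.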